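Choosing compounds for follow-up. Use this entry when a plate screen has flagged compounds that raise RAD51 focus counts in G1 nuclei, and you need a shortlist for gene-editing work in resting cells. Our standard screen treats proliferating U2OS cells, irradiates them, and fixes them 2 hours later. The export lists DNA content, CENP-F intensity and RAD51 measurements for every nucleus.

1. Retest hits with division blocked before ranking them. Cells irradiated in G2/M can yield two damaged G1 daughters, which brief EdU labeling misses. A compound that merely weakens the G2 checkpoint could therefore rank first yet do nothing in resting cells.
2. Run each compound and its solvent control as sham and irradiated wells, with and without nocodazole, so every treatment has its own baseline.
3. Maintain nocodazole from 1 hour before irradiation to fixation, because arrest reverses on washout. Titrate from 50 ng/mL to the lowest concentration giving mitoses without anaphases or telophases in shams.
4. Include EdU throughout and discard labeled, mitotic and 4N cells, since early S cells and cells escaping arrest can mimic G1.
5. Count about 200 G1 nuclei per condition in three experiments each, and subtract matching shams to isolate the induced response.
6. Check S/G2 foci to exclude suppression by nocodazole, and G1 RPA for evidence of resection.
7. Rank by the gain over solvent that remains under the block. This supports G1 recruitment, but completed recombination needs its own assay.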